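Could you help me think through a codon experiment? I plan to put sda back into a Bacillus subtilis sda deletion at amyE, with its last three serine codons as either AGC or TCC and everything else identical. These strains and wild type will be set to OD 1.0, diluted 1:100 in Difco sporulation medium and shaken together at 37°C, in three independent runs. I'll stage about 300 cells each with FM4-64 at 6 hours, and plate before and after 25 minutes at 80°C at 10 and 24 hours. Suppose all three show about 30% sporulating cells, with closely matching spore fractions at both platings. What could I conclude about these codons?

Let's follow a cell. After dilution it grows for roughly four hours, making unstable Sda as replication initiates. As nutrients run out, Sda falls, freeing KinA to drive sporulation. By six hours the cell may have an asymmetric septum, and around ten it is becoming heat resistant. So we sample both timing and final yield.

Could unequal growth mislead us? A slower cell would starve later, but three synonymous changes should barely affect growth. To produce our match, a growth difference would also have to cancel a sporulation effect, which is unlikely.

Would our cell notice a change in Sda translation? A large excess should delay entry, which we would see at six or ten hours. A shortfall is harder to see, because a starving cell with undamaged chromosomes is releasing this brake anyway. Even the deletion can sporulate much like wild type, so matching wild type doesn't establish equal Sda levels.

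We can conclude that AGC versus TCC at these positions makes no detectable difference to sporulation entry or heat-resistant spore yield in this medium. To extend that to Sda production or checkpoint function, we would need to measure the protein or apply replication stress, with the uncomplemented deletion alongside.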